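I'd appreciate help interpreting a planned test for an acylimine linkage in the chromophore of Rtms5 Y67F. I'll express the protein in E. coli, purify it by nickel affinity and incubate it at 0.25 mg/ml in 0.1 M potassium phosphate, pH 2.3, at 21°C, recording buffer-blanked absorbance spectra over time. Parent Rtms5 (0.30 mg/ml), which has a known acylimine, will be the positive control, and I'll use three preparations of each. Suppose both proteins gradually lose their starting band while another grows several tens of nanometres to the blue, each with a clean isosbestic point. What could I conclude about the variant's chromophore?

An acylimine extends the chromophore's conjugation. When acid loosens the protein, water adds across its C=N bond, shortening the conjugated system and moving absorbance to the blue. A clean isosbestic point indicates that one absorbing species is converting into another without appreciable intermediates.

Could acid produce that pattern through some other change? Phenolate protonation is the usual cause of an acid-induced blue shift, but the Y67F chromophore has no phenolic hydroxyl. Protonating the imidazolinone would be expected to shift the band to the red, while general degradation would tend to bleach it or give several products. Unfolding can shift a band, but it also exposes any acylimine to water, and your known acylimine undergoes the same gradual conversion by a similar amount. A separate process that happens to mimic the parent is a much less economical explanation.

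Reproduced across three preparations, the result would be good, though indirect, evidence that Rtms5 Y67F forms an acylimine-containing chromophore, and that replacing Tyr67 with phenylalanine does not prevent this maturation step.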